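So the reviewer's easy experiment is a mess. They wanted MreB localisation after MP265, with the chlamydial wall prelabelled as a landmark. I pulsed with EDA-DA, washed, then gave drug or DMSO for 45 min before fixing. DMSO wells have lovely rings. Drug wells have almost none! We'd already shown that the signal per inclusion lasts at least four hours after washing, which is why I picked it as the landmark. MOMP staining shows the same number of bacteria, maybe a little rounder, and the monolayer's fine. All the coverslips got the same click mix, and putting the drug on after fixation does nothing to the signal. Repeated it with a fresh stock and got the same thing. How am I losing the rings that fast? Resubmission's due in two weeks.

Most likely your rings were turning over quickly all along. Four hours of signal per inclusion needn't mean that any one ring lasts that long, because retained or recycled probe keeps labelling new wall after washing. MP265 stops MreB-dependent synthesis while breakdown continues, so the rings can easily vanish within your 45 minutes. Less likely, the labelled wall survives but spreads out as the cells round up.

1. Measure total click signal per inclusion in your existing images. A fall supports removal, while an unchanged total suggests redistribution.
2. Repeat the treatment, wash out MP265 into probe-free medium and fix after 30 and 60 minutes. This is the key test, as returning rings and total signal would show a lingering probe pool and active bacteria.
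3. If you also chase without drug in about 10 mM unlabelled D-Ala-D-Ala, faster loss points to continued relabelling. Little change doesn't rule it out, because retained probe can be incorporated even against excess competitor.

For the reviewer, fix at 0, 5, 10, 20 and 45 minutes after adding drug, with matched DMSO wells, and stain for MreB. Early samples may catch MreB moving while rings remain. If there's no such window, use MOMP as the landmark and score MreB as patchy or diffuse.

All of this fits into a week. I'd include the ring loss in your response, as it's consistent with MreB being needed to maintain the ring and explains any change of landmark. Call it label loss during synthesis arrest, since the drug might also alter breakdown, and describe your four-hour result as net label retention.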